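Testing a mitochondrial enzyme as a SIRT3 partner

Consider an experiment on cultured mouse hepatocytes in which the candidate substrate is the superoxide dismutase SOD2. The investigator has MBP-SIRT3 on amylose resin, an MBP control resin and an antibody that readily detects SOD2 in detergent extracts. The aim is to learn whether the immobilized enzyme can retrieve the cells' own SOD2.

The decisive step comes a day before extraction. Treat the hepatocytes with 10 mM nicotinamide for 24 hours, and keep matched dishes in vehicle. An enzyme often holds its substrate more firmly than its product, and in untreated cells much of the SOD2 may already be deacylated. Such an extract can give a heavy input band and an empty bound lane. Neither harsher extraction nor inhibitor added afterward replaces the missing groups.

Lyse both sets cold in buffer containing 1% NP-40 and clarify. Mix about 500 µg of extract with 30 µg of bait overnight at 4°C, omitting NAD⁺ so as not to drive catalysis. Wash five times, process the MBP resin identically, and express bound SOD2 relative to the corresponding input, because treatment may alter abundance.

These conditions have only qualitative support from one other enzyme and substrate. Adjust dose and duration according to viability, SOD2 abundance and the acylation of immunoprecipitated SOD2. Since nicotinamide inhibits sirtuins broadly, improved recovery suggests a substrate relationship, which a direct deacylation assay must then establish.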